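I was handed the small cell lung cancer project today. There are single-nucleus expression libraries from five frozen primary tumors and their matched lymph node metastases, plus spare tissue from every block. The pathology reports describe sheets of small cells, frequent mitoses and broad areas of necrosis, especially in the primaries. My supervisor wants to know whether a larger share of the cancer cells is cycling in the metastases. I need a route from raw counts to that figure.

These profiles come from breaking open frozen tissue and capturing nuclei along with whatever clings to them. Nuclei have no mitochondria, so mitochondrial reads usually suggest a dirty isolation. Yet tissue already dying in the patient can give high fractions with sound RNA, and those nuclei may include many proliferating cancer cells. A routine 5% filter could strip most of a primary while sparing its metastasis, creating the very difference I am asked to measure.

My main decision is therefore to filter loosely and judge afterward.

1. I will check each block's RIN, preferring at least 7, and save adjacent sections.
2. I will correct ambient RNA, remove doublets and try floors of 500 UMIs and 300 genes, adjusting to each library.
3. I will compute 100 × mitochondrial UMIs / total UMIs and cut only above about 50%, tabulating what 5%, 10% and 20% would cost each sample.
4. I will normalize with SCTransform, regress out that percentage and cluster. I will look before integrating, since differences between patients may be real.
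5. Any high-mitochondrial cluster gets its own label and subclustering. Lineage markers and inferred copy number will identify cancer cells, and MKI67 and TOP2A will help identify cycling ones.
6. I will ask whether the death happened in the tissue. Good integrity and counts argue against degradation. Cleaved caspase-3 staining, or a sharply edged mitochondrial region in spatial transcriptomics, is more convincing because it bypasses nuclear isolation.
7. I will keep supported populations and discard low-complexity clusters with no identity. If the signal follows bad preparations instead, strict filtering is justified.

Finally, I will divide cycling malignant nuclei by all malignant nuclei per sample and compare within patients, both including and excluding the high-mitochondrial group. The 50% figure rests on thin evidence from another cancer, so if the two answers disagree, my figure must show both.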